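At first glance, a patchy map of neurons in a fish retina says that the fish sees poorly. Yet jelly left over from dissection weakens staining just where cells are densest, so the gaps are probably uncounted cells. The clean margins count normally and offer no warning.

The tadpole reading has a similar trap. A rod of tissue inside the tail takes up an RNA stain just after amputation, then seems to lose the transcript as the wound closes. Healing shuts the reagents out, and the freshly cut samples make the protocol look fine.

Both times, the easy material vouches for a method that fails behind a covering.

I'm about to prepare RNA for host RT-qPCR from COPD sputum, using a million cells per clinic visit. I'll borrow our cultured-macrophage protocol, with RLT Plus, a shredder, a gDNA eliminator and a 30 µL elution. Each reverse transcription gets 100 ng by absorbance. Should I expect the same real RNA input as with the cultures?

The macrophages are my clean margins and fresh cuts. Sputum adds bacteria, whose walls probably hold out against the buffer, so the column never gets a proper chance at their DNA. The stains err low, but because my step removes something, its failure makes the reading err high. I expect less than 100 ng of RNA, with bacterial DNA contributing to the absorbance.

Chasing it afterwards with repeated DNase would degrade the transcripts, so I'll open the bacteria at the start. That means 5 minutes on the vortexer in RLT Plus with mixed 0.5 and 1.0 mm ceramic beads, a minute at 12,000 × g, and only then the eliminator. Bacterial RNA will stay, but universal bacterial PCR without reverse transcription should come up blank. I'll check that on split samples, with and without beads.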